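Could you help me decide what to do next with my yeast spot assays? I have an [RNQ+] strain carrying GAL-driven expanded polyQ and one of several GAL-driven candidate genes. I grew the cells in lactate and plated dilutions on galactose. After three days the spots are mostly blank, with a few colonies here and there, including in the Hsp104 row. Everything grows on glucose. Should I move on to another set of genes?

Give the same strains a night in selective 2% galactose before spotting them again at equal densities. PolyQ aggregates within hours, so a suppressor switched on alongside it can look inactive when plated from lactate. After preculture, Hsp104 should form even spots while empty vector stays inhibited. Adjust the induction time until that holds, then keep candidates that reproducibly grow evenly too.

Also count the colonies on your existing plates. If they recur with a candidate but not with empty vector, they support suppression, probably reflecting gradual loss of Rnq1 seeds.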